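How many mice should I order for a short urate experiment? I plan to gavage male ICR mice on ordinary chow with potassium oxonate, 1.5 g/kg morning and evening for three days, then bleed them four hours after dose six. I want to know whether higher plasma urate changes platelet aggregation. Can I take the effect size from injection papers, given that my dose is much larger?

No. That oral schedule doesn't detectably lift plasma urate at four hours in chow-fed ICR mice, so you would be sizing the experiment around a rise you shouldn't expect. Incomplete uricase inhibition is the likeliest reason, although urate might peak and fall before you bleed.

One way to get a rise is to put 1.5 g/kg inosine into every oxonate dose. Suspend both freshly in saline, give 5 mL/kg, and keep your timing. You should reach roughly 120 µM. That is only the bottom of the normal human range, so don't describe your platelet results as effects of human-level hyperuricemia. Run saline, oxonate-only and inosine-only groups too, the last to catch anything inosine itself does to platelets.

Labs do get different results, and a week of oral oxonate alone raises serum urate in Kunming mice, along with kidney injury. Before placing the full order, compare oxonate with saline on your schedule, sampling around one, two, four and eight hours. If the rise is big enough and lasts long enough, skip inosine. Otherwise, pilot the mixture and calculate your numbers from that.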